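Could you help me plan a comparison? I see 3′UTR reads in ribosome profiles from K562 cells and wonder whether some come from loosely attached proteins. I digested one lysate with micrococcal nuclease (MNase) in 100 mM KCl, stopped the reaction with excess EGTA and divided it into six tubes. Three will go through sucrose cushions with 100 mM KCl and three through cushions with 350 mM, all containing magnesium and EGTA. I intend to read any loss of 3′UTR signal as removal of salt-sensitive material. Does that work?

Yes, it does. Salt complicates this reading when it is present while MNase is cutting. In that setting, 350 mM can leave a larger 3′UTR share than 100 mM, probably by sparing easily digested fragments, although labs disagree and anyone varying digestion salt should check with a nuclease titration. Your tubes all come from one digest, and EGTA stopped the calcium-dependent enzyme before you divided it. Here the salt really is just a wash, and you need no titration at each concentration.

Go ahead as planned. Spin the six cushions together, confirm similar ribosome recovery, and use the same size selection and library preparation throughout. For each library, divide 3′UTR reads by all mRNA reads, then compare the two sets against the spread among tubes.

A consistent drop at 350 mM means that salt-sensitive material was removed, and binding-protein motifs under the lost peaks would support your idea. No drop means that the fragments stay attached under that wash, which does not itself show translation. Confirm any difference with an independent lysate.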